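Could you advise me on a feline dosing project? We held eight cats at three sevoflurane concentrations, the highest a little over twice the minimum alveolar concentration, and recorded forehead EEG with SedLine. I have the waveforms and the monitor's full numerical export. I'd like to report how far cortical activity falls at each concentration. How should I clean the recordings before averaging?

Most people would first delete epochs with a high artifact percentage, but that could erase your deepest anesthesia. In dogs, SedLine sometimes flags heavily suppressed EEG without any movement. Cats may differ, so read each flagged stretch's raw trace beside its suppression ratio and muscle activity. If it is nearly flat, with quiet muscles and acceptable impedance, keep it as probable suppression. Examine unflagged stretches too, since heavy suppression can also come with little artifact, for unknown reasons. Report each concentration with and without exclusions, including the time lost.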